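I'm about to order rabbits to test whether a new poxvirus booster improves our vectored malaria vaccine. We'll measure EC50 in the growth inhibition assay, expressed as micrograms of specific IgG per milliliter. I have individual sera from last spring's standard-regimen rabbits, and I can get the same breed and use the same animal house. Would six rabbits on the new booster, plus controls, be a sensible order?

Order enough for a new standard-regimen group as well. Rabbit cohorts vaccinated identically can differ two- to threefold in EC50, and retesting the older sera doesn't close the gap. Your booster could look better or worse than it is. This rests on little evidence and the cause is unknown, so don't rely on matching breed and housing to protect you.

Randomize the delivery among new booster, unchanged standard regimen and negative control. Before settling on six each, calculate group size from the between-rabbit spread of log EC50 and the smallest improvement you care about. Bleed all groups equally long after their last dose, then assay them together, balanced across plates.

Put last spring's sera through both the ELISA and the growth assay as a separate group. If they miss their earlier values, investigate the assays and storage. If they match, the measurement looks stable, but they still can't serve as your comparator.

Compare specific IgG levels, and judge the booster's potency by the EC50 ratio and confidence interval from this delivery alone.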